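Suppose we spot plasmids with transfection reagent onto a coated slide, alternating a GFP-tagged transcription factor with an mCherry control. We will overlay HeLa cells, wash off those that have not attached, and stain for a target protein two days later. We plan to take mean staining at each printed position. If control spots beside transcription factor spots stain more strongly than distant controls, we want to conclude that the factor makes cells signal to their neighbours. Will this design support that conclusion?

A spot's reading arises from whichever cells end up there and whichever constructs they take up. Position stands in for construct identity only while the two stay matched.

Let B be baseline staining, T the staining of cells expressing the factor, and f the fraction of such cells on a control spot. With no signalling at all, that spot's mean is

S = (1 − f)B + fT = B + f(T − B).

If the factor raises the target and f is greater near factor spots, nearby controls will stain more strongly. The planned averages therefore cannot establish signalling.

The wash could affect f. With HEK293 cells on lentivirus dried onto fibronectin islands on polyacrylamide, rinsing before seeding or after attachment increases cross-contamination. For plasmids and HeLa cells, that is a risk to check as follows.

1. Print replicate slides in one run, with two colours on adjacent spots and some spots without plasmid.
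2. Leave one group unrinsed. As a starting point, use the HEK293 procedure: seed directly at 40% confluence, allow 30 minutes at room temperature, and move to 37 °C and 5% CO₂ in the same medium.
3. Rinse a second group before seeding and a third after attachment.
4. After two to three days, measure the fractions of wrong-colour cells on printed spots and fluorescent cells on plasmid-free spots.

A rise with the early rinse points to moved plasmid, as no cells were present. A rise with the later one could reflect plasmid or cells. Similar, low fractions mean no detectable rinse problem. High fractions throughout suggest printing carry-over, plasmid release or relocating cells.

Even unrinsed slides may leave f above zero, so exclude GFP-positive cells from control spots before averaging. Seed without rinsing unless a rinse beats the unrinsed slides from the same run, and pursue signalling only if the near-versus-distant difference survives that exclusion.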